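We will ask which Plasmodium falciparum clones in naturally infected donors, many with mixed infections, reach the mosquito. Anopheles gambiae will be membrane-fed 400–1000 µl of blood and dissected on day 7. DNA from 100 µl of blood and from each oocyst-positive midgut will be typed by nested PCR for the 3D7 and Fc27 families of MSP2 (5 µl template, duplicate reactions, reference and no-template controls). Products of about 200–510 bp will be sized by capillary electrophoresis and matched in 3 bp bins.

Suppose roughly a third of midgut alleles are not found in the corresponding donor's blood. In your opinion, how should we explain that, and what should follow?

Most of those alleles probably belong to clones that were circulating and transmissible but were missed when the blood was typed.

Blood DNA is usually dominated by asexual parasites, so a clone present as a few gametocytes is easily outcompeted in PCR. A midgut holds few clones, each multiplied to hundreds or thousands of genomes per oocyst, which makes the same clone easy to see.

Preferential amplification of short alleles could contribute across 200–510 bp, particularly within a family. It would influence which clones are missed, so an undetected clone need not be extremely rare. However, it cannot create a long allele in a midgut, and the conclusion that blood typing missed a transmitted clone stands.

Provided the blanks are clean and the unmatched peaks repeat in duplicates and are not stutter or bin-edge calls, count them as transmitted clones. Report blood multiplicity as a minimum, and estimate each donor's repertoire from blood and midguts together. Deep amplicon sequencing of the blood should recover some of the missing clones.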